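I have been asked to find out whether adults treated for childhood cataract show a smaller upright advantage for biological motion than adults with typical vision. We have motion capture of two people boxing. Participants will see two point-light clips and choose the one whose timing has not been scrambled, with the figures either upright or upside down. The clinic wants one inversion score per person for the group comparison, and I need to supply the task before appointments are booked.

Above all, I must put the joints inside each limb out of step with one another. Delaying a whole arm against a leg sounds like the better test of whole-body perception, but it gives about equal upright and inverted thresholds. My comparison group would have no advantage for the patients to lack. The likely reason is that a figure with intact limbs still looks human, so inversion harms both choices alike. With broken limbs, only the target looks human, and that helps most when it is upright.

For the build, I will drop the head and randomly pick three limbs of three joints each, in intact and scrambled figures alike. The scrambled segment will last S, about 1.5 seconds, and be chosen independently of the target. Strength is k = (W − S)/S, where W is the window containing all shifted segments. I will draw three offsets uniformly between −kS/2 and +kS/2, leaving spare recording at both ends. Every limb gets those same three offsets, freshly shuffled among its joints, and each joint appears at its position for time t plus its offset.

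To discourage dot tracking, I will show half the trajectories at once and reassign dots asynchronously after about 120 milliseconds. Both clips turn over on inverted trials. Each orientation gets its own staircase on k, and the clinic's score is the inverted 75 percent correct threshold divided by the upright one. Typical observers should score near two.

I also want a control in which each whole limb takes one of the three offsets. That should score near one, with a similar inverted threshold. If the schemes differ upside down, I will look for low-level cues or unmatched scrambling. Durations must be equal and not brief, since whole-limb judgments need over twice the viewing time.

The evidence behind this is narrow, so I will pilot both schemes on typically sighted volunteers first.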